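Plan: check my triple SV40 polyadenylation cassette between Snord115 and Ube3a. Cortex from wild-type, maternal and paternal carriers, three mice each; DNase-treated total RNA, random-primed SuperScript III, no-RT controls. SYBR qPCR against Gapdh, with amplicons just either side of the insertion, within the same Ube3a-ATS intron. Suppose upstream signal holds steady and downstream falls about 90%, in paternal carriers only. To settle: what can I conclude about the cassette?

Steady upstream signal argues against reduced promoter activity or loss of the whole transcript. Both amplicons lie close together in the same intron, so a difference between exon and intron stability cannot explain the drop. Each is compared with itself across genotypes, which largely cancels primer differences. Random priming avoids dependence on a poly(A) tail, and the no-RT controls cover genomic DNA.

The parental pattern also fits. Ube3a-ATS is expressed from the paternal chromosome, so a cassette acting in cis should affect paternal carriers and leave maternal carriers looking like wild type. The qPCR measures RNA abundance, so it locates where the transcript is lost without mapping exactly where polymerase releases.

Conclusion: the cassette works as intended, truncating paternal Ube3a-ATS at the insertion, as expected from cleavage, polyadenylation and termination, while leaving upstream expression intact. RNA extending beyond it falls by about 90% in cortex, and the remaining tenth or so most likely represents readthrough.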